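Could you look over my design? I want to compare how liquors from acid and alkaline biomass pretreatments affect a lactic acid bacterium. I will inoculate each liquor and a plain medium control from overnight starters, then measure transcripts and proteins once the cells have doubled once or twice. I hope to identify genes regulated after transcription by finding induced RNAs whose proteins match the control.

At that harvest, 25–50% of the biomass will be starter material. RNA renews in minutes, while most proteins fade through dilution. If your control starter is already rich in a protein, as seems likely for certain inhibitor-induced genes in anaerobic E. coli, real induction could leave little protein difference.

Freeze a portion of every starter and assay it for one or two mismatched proteins. Harvest each culture again after more than fivefold growth. Until then, report these genes as induced transcripts without detectable protein differences, stating the doublings.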